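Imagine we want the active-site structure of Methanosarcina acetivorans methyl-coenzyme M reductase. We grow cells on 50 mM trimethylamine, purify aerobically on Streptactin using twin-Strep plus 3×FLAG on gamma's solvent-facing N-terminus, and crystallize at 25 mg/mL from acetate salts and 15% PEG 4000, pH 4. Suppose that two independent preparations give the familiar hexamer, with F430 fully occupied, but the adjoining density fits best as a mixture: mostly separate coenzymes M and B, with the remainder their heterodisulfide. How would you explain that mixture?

Methyl-coenzyme M reductase converts methyl-coenzyme M and coenzyme B into methane and their heterodisulfide, and it works only with F430 nickel as Ni(I). Harvesting and aerobic purification leave inactive Ni(II) forms that retain coenzymes in the narrow active-site channel.

The tag could conceivably disturb folding or ligand binding. However, it sits on a solvent-facing terminus, and the normal hexamer, full F430 occupancy and bound coenzymes leave little room for a distortion large enough to explain the density. X-ray cleavage of the disulfide could also contribute, but converting most of it to the separate ligands would require substantial repositioning of coenzyme M, which is unlikely in a cryocooled crystal. Comparing early and late diffraction images would reveal any dose dependence.

The likeliest explanation is that two familiar inactive states have crystallized together. Most sites are in the ox1-silent form, with the coenzyme M sulfur coordinating nickel and coenzyme B bound separately. The remainder are in the silent form, with the heterodisulfide coordinating nickel through a sulfonate oxygen. Their protein structures are nearly identical, so they share a lattice and their densities average. They should be refined as alternatives with occupancies summing to one, with the ratio reflecting harvest and oxidation history rather than a catalytic equilibrium.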